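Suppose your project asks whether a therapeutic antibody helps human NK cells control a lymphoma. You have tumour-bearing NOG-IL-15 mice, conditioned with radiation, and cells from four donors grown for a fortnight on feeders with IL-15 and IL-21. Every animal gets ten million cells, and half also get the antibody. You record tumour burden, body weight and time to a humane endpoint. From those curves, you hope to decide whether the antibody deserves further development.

Before you interpret a survival curve, ask what could bring a mouse to its endpoint. NK cells taken straight out of cytokines are highly activated, and some donors' cells cause sharp weight loss in a day or two. You might count that as treatment failure or blame the antibody.

So give the cells a pause. Grow spare cells, wash on day 12, and withhold every cytokine, IL-15 included, until injection on day 14. Do this for all donors and both arms. Go gently with radiation too, starting this strain at 0.9 Gy on day 10.

Will the cells still work? They should engraft and keep their antibody-dependent activity. Recount the live ones and compare them with unrested cells. You want CD69 down, with CD16, NKp46, NKG2D and CD38 maintained.

Now, the evidence is slim and labs disagree, so test it yourselves. Pilot each donor next to radiation-only animals, weighing before irradiation, at transfer and daily. If the cells still cost weight, stretch the pause towards four days while viability lasts. Then test your antibody.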